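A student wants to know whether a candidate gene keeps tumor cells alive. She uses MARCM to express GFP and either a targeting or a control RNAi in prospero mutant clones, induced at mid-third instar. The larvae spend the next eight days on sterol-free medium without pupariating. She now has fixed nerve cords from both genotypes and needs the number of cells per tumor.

**Why does the usual GFP count fail?** By now, these late-induced neuroblasts are largely quiescent-like. Many survive without GFP, mimicking cell loss.

**What should she count?** She should stain for Miranda, which persists, and count all clustered surplus neuroblasts, green or not, omitting solitary normal ones. Each genotype needs its own labelled fraction, calculated as green cluster cells divided by all cluster cells.

**How can she check this?** Cluster membership is unproven as a lineage marker, so she should verify that young clusters are fully green and uninduced cords contain none.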